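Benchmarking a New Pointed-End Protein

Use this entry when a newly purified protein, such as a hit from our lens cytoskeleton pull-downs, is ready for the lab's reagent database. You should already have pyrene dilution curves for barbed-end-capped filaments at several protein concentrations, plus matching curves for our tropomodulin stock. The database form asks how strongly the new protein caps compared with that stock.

1. Measure growth too, because dilution curves can understate potency against addition about a hundredfold. Preincubate each protein with seeds (0.8 µM F-actin, 8 nM capping protein), then add 2 µM actin (8% labeled).
2. Span low nanomolar to micromolar doses, since micromolar doses alone may all saturate.
3. Fit initial slopes, relative to control, to 1 − A·c/(K + c). This separates midpoint K from maximal inhibition A across doses c.
4. Enter both assays' midpoints beside tropomodulin's, because the order can reverse. That behavior is documented in just one family, so let your titration decide.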